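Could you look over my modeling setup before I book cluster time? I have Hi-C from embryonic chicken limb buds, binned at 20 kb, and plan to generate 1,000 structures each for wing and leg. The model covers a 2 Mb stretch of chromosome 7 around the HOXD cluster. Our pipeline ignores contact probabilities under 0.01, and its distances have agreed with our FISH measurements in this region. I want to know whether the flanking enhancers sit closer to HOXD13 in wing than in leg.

Go ahead with your current settings. A cutoff of 0.01 causes trouble when you model a whole nucleus to obtain radial positions, because it removes the many infrequent contacts between chromosomes that jointly hold them in place. Your model contains one stretch of one chromosome, and you are asking about distances inside it, so those contacts never enter the calculation.

Process wing and leg identically, run independent builds for each, and compare the distributions of enhancer-to-promoter distance. Judge any tissue difference against the variation between builds, and check it with FISH as you normally would.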